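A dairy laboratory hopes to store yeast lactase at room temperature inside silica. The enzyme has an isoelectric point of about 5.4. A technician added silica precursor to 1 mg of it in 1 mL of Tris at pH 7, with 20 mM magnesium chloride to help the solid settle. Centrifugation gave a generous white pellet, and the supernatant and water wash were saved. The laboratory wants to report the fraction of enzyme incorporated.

Reading the large pellet as high incorporation could count mostly silica as enzyme. Magnesium can promote precipitation while leaving the bulk of the protein behind.

Pellet size reflects silica, water and protein together, so follow the protein alone. The input mass, M, divides into pellet protein, P, supernatant protein, S, and wash protein, W. Since M = P + S + W, the captured fraction is P/M = 1 − (S + W)/M. Obtain S and W by multiplying each liquid's blank-corrected concentration by its volume.

That fraction may well be low. Lactase and silica are both negative at pH 7, which probably hinders their association in Tris. The most promising change is to use only 50 mM glycine at pH 7.4, where capture can approach completeness. Monitor the weakly buffered pH.

Because glycine has little testing behind it, compare it with Tris and Tris plus 20 mM calcium chloride, including protein-free blanks. Treat 1 mL at 1 mg/mL with prehydrolysed tetraethyl orthosilicate at 1:50 for an hour, spin at 14,500 × g, wash, and choose the highest P/M.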